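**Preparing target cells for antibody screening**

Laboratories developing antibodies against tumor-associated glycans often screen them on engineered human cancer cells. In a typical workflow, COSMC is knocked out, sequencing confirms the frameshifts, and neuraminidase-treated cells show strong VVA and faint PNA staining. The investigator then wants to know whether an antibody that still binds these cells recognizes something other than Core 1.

Such cells may retain genuine Core 1. COSMC2, once considered a pseudogene, appears to be a weak substitute chaperone for the synthase C1GALT1, so even complete editing does not make faint staining background. Because the evidence covers only lectin staining in a few lines, check yours against a matched C1GALT1 knockout, using neuraminidase and identical, sensitive settings. PNA binding above that control probably represents Core 1. Until then, describe the glycan as strongly reduced. When a screen requires its absence, use verified cells lacking C1GALT1 or both chaperones.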